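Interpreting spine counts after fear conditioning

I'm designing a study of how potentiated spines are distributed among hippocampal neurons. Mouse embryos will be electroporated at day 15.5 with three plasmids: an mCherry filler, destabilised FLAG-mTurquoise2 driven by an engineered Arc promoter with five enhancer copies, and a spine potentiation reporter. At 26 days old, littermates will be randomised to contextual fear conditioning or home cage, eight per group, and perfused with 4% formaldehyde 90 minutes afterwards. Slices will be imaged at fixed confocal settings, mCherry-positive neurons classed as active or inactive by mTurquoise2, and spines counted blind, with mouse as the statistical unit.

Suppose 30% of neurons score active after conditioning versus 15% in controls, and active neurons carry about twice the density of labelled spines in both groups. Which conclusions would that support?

Your interpretation rests first on what "active" means. An engineered promoter on a plasmid lacks the native gene's chromatin context, so it could disagree with endogenous activity-induced expression. However, Arc enhancer elements respond to the same CREB, MEF2 and SRF signalling, destabilisation limits old signal, and 90 minutes is a reasonable induction interval. A doubling in randomised littermates would itself show that the reporter responds to experience. It would have to be largely unrelated to activity to overturn that reading, and occasional random misclassification would shrink the spine difference.

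Plasmid dose also deserves thought, because co-electroporated cells that receive more of one reporter tend to receive more of the other. This cannot explain 30% versus 15% between randomised groups, but it could inflate the association within each group. To produce all of it, dose would have to largely determine which cells cross your activity threshold and also double their countable spines. With a strongly inducible reporter and spines counted rather than measured for brightness, I think a partial contribution is likelier. Your images already let you size it by comparing active and inactive cells of similar mCherry brightness.

You could conclude that conditioning roughly doubles the fraction of electroporated neurons scoring active, and that labelled spines are concentrated in recently active neurons, with the mCherry-matched comparison giving the best estimate of that enrichment. Because the ratio is the same in home-cage mice, the association is not specific to fear learning. Conditioning recruits more neurons into the active class without increasing its relative enrichment, although absolute densities could still differ between groups. These results would not tell you whether potentiation causes activation or follows it, or whether those spines store the fear memory, since the home-cage comparison also includes novelty, handling and shock.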